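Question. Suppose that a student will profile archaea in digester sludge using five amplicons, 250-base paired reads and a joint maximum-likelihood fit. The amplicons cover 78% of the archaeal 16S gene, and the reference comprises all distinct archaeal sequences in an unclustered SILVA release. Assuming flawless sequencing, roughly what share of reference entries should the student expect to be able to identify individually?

Model answer. The design samples part of each record in a collection from which close resemblances have never been removed. In such a collection, individuality is decided by a record's nearest neighbours. If any one of them differs only at unsampled positions, the two are inseparable, however distinct they are from everything else.

Here the unsampled positions make up 22% of the gene, and repeatedly sequenced methanogens are likely to supply the neighbours. An answer of 78% is therefore unjustified and probably too high, and would lead the student to read shared matches as exact ones.

The nearest guide is unclustered Greengenes, where V4 makes about 21% of sequences unique and six regions covering 80% reach only about 40%, despite greatly shrinking the groups. A minority is thus plausible, but different primers and a different database prevent a firm prediction. The student should amplify the complete reference computationally, trim to the bases read, and group matching entries, recording failure to amplify as a separate state. The number of amplified entries in groups of one, divided by all entries, gives the answer.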